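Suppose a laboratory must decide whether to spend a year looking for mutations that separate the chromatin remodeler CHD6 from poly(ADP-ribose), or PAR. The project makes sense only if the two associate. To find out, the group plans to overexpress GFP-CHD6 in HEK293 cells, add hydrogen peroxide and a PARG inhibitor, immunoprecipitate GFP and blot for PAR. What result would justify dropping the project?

Below saturation, the signal scales roughly as recovered bait × available PAR × binding strength. Overexpressing CHD6 raises the first factor but sharply cuts the second in peroxide-treated HEK293 cells, even with PAR degradation by PARG blocked. A blank therefore cannot reveal the third.

It follows that PAR must be supplied. Rotate 2 mg of extract, containing 5 µM PARG inhibitor, with 5 µL of biotin-PAR streptavidin beads for 2 hours at 4 °C, wash and blot for GFP. Include biotin-only beads, GFP alone and the known binder CHD4. Base the project decision on this capture.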